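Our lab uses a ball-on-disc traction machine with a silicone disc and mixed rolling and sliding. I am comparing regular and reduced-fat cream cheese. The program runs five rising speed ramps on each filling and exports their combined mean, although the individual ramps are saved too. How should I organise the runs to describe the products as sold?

Turn off the combined export. Your contact also slides, so it may rupture the emulsion and coat the disc with fat, reducing friction unequally for the two cheeses.

Run several fresh fillings per cheese, cleaning between them and skipping any running-in with cheese present. At each speed, average ramp one across fillings and report that curve with its standard deviation. Average each subsequent ramp separately, using its decline from ramp one to judge shear stability. Evidence for the film is indirect, so compare droplets microscopically before and after a run.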